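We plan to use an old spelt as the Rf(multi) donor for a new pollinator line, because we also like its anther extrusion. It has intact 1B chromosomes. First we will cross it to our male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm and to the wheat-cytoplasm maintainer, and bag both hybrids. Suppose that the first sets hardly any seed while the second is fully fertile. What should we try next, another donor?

The usual suspect would be a general incompatibility between spelt and your wheat, but full fertility in the maintainer hybrid would dispose of that.

Notice, though, that you want to transfer one component, and would be rejecting it on the performance of the package it came in. A component can be perfectly serviceable in a combination that fails, and much of that combination will be left behind during breeding anyway. Your component is the spelt's 1BS, and the package is the entire F1. The control tells you that the sterility involves the cytoplasm, without telling you that this arm is defective. By switching donors, you could lose both a good restorer and the anthers you wanted.

An almost sterile F1 in kotschyi cytoplasm is insufficient evidence of a poor Rf(multi). Seed set can return to about 2 seeds per spikelet, normal for one copy, after a single backcross and with no change in dose. The reason is unknown and the record is small, but recovery is the likeliest result.

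So put maintainer pollen on the sterile F1. About half of the offspring should be 1B + 1RS.1BL, which you can identify by markers or banding. Bag them and count seeds per spikelet plant by plant, growing a known single-dose restorer, the sterile tester and wheat-cytoplasm controls with them. If they match the single-dose plants, keep your donor, and later test the finished pollinator directly on each intended female. If they remain sterile, backcross further and try a second tester before writing off the allele.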